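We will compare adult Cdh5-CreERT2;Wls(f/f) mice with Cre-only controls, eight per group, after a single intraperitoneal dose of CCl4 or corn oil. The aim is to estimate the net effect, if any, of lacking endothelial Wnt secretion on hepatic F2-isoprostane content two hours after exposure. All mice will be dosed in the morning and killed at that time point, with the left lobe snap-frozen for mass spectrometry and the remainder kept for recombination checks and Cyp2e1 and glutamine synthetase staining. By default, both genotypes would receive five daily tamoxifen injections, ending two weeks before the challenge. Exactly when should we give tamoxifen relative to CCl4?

The timing has to allow the consequences of deletion to develop while the direct effects of tamoxifen fade. A two-week interval ordinarily achieves both, provided that the relevant proteins turn over quickly and the recombined cells persist. Adult liver endothelium is long-lived, secreted Wnts act briefly, and Cyp2e1 turns over within hours to a couple of days. Two weeks should therefore leave pericentral hepatocytes substantially adjusted to the loss of endothelial Wnt. Glutamine synthetase may decline more slowly, but the planned staining and recombination checks will show how far the change has gone.

The main concern is that Cyp2e1 depends on Wnt signaling and also converts CCl4 to the radical that initiates lipid peroxidation. Mutants may thus form fewer F2-isoprostanes simply because they activate less CCl4. This would compromise a study of repair, which requires comparable initial injury. Here, however, the quantity sought is the net effect of lacking endothelial Wnt secretion, and reduced bioactivation is part of that effect. Shortening the interval to preserve Cyp2e1 would remove part of what is being measured, while tamoxifen given after CCl4 could not produce a deficiency within two hours.

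Tamoxifen carryover also deserves consideration, because the drug and its metabolites can affect hepatic metabolism and lipid oxidation. Little should remain after two weeks, both genotypes receive the same course, and the corn oil groups reveal any baseline difference between them. The Cre-only controls also account for recombinase activation itself, and morning dosing limits circadian variation. A longer wait would offer little further protection while allowing more time for secondary adaptation.

None of these risks warrants changing the default. With CCl4 or oil given on the morning of day 0, both genotypes should receive tamoxifen once daily on days −18 through −14.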